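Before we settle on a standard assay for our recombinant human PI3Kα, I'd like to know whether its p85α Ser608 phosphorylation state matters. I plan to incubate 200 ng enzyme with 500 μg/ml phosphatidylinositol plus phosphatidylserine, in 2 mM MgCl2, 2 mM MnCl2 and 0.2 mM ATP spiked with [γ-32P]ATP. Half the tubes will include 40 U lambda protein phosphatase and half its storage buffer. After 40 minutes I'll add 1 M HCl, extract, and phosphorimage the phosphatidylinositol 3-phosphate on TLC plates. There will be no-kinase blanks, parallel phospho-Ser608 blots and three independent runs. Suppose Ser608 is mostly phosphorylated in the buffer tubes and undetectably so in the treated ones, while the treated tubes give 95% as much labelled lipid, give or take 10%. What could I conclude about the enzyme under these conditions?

The comparison depends on the phosphatase changing the enzyme without otherwise changing the yield of labelled lipid. Because it is present throughout, it could in principle remove the label from phosphatidylinositol 3-phosphate or consume ATP. Either would lower the signal, so a result of 95% could conceal an important effect only if dephosphorylation activated the kinase by an almost exactly compensating amount. A twofold activation, for example, would require the loss of about half the yield. Lambda phosphatase acts on phosphoproteins and small aryl phosphates, and a headgroup at a membrane surface is unlikely to be a good substrate. Substantial depletion of 0.2 mM ATP is also unlikely. Large side activity combined with such close cancellation is a poor explanation.

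Timing also deserves consideration, since a blot at 40 minutes would mislead if Ser608 had remained phosphorylated for most of the reaction. However, 200 ng of heterodimer is only about 1 pmol, and 40 U of phosphatase, supplied with the manganese it requires, is a generous amount. Dephosphorylation should occur early. Even if it took half the incubation, a twofold activation would still raise the yield by roughly 50%, well outside the observed range. The blots also show that autophosphorylation does not keep pace with the phosphatase, and that the buffer tubes provide a mostly phosphorylated comparator.

The supported conclusion is that Ser608 phosphorylation has no substantial effect on this enzyme's lipid kinase activity under these conditions. Dephosphorylated enzyme gives about 85–105% of the control yield, which allows a small effect but argues against strong inhibition or activation. Provided product formation is in the linear range, this standard assay needs no step to control Ser608 phosphorylation. The conclusion applies to basal activity on phosphatidylinositol with magnesium and manganese, and does not establish what happens with PIP2, receptor stimulation or intact cells.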